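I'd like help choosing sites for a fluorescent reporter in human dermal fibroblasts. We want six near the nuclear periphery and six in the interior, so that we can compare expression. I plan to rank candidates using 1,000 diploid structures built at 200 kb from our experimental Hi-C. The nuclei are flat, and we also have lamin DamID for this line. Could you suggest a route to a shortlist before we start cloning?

Your shortlist depends on radial positions, so first settle how many weak interchromosomal contacts to keep. The usual trim at about 1% can misplace loci. With simulated fibroblast Hi-C alone, at your resolution and population size, a probability cutoff of 0.002 recovers reference positions, while 0.008 already loses too many contacts. Individually rare, they jointly constrain the model's chromosomes.

That benefit isn't established for experimental maps, where rare contacts are the noisiest, so test it on yours:

1. Set up two Hi-C-only builds differing only in their final interchromosomal cutoff, 0.008 or 0.002. Leave the intrachromosomal cutoff fixed.
2. Work from frequent contacts to rare ones in stages, converging each time. Finish even if the restraints look satisfied earlier.
3. Keep DamID out of both builds, then choose the cutoff whose radial positions agree better with it.
4. Add DamID to the final model. In flat fibroblast nuclei, experimental Hi-C alone predicts lamina contact relatively poorly, and including DamID greatly improves it.

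Pick your twelve sites from that combined model.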